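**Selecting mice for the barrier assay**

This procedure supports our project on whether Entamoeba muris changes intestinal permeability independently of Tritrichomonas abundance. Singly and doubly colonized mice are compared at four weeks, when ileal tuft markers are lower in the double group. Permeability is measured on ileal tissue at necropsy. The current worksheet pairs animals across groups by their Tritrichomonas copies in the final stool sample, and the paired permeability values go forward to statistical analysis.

The worksheet matches animals on stool, so apparently equal pairs may carry different cecal burdens.

1. Save cecal contents at necropsy and quantify Tritrichomonas ribosomal DNA, because cecal copies can fall without a fecal change and they track ileal tuft transcripts.
2. Do not substitute ileal qPCR, which is erratic, or cecal succinate, which can stay high regardless.
3. Pair animals by sex and cecal copies, because only comparable burdens can reveal an additional effect.
4. If burdens do not overlap, report that these data cannot separate co-infection from abundance.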